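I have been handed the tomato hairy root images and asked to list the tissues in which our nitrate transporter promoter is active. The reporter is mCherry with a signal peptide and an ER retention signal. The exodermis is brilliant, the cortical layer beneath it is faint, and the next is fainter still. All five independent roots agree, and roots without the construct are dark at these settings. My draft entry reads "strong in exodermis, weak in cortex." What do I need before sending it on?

I need to see where the signal sits inside those cortical cells. This construct could also yield free mCherry, which crosses plasmodesmata, and all five roots would share that fault. I'll take thin, magnified confocal sections through cortical nuclei, exposing for the faint cells. A network and a ring around a dark nucleus will count as expression. Filled nuclei and cytoplasm, beside ER-patterned exodermis, will mean probable import, though weak expression remains possible. The evidence comes from Arabidopsis, so I'll check our boundary with ER-targeted YFP from the same promoter.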